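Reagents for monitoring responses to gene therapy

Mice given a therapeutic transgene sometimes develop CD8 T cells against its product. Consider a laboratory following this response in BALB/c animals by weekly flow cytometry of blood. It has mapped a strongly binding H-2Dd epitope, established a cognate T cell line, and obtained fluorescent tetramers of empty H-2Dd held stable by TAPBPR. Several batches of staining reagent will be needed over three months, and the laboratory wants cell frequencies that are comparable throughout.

Consistency between batches depends heavily on the time allowed for peptide loading. TAPBPR holds the groove open and weakens peptide binding about a hundredfold, and even an excellent ligand enters chaperoned H-2Dd slowly. A one-hour reaction therefore leaves TAPBPR on the tetramer. Exhaustive filtration cannot correct this, because only dissociated chaperone passes through the membrane. The concentration needed for half-maximal staining (EC50) is then roughly 2.5 times that of fully loaded material, and dim cells may go uncounted.

Each batch is prepared in five stages.

1. Mix peptide and tetramer at a 10:1 molar ratio of peptide to MHC monomer, and incubate overnight at 4 °C. Neither a higher dose nor a higher temperature should be presumed equivalent.
2. Occupy vacant streptavidin sites with a tenfold molar excess of biotin for one hour at room temperature. Any biotinylated barcode must be added first.
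3. Pass about 1,000 volumes of PBS through a 100 kDa spin filter containing the reagent, keeping specificities apart.
4. Examine the retained protein by SDS-PAGE next to a sample that received no peptide. A finished reagent contains heavy chain, β2-microglobulin, streptavidin and any fluorescent protein, but lacks TAPBPR at 45–50 kDa. A surviving band calls for longer loading and a check of peptide binding, followed by another wash.
5. Accept or pool only chaperone-free material. Store it at 4 °C and replace it within three weeks.

Performance is assessed with a dilution series on cognate cells, using refolded and irrelevant-peptide tetramers as references, because saturation masks incomplete loading. An EC50 two to three times the refolded value can persist after overnight loading, although such reagents still stain well at 1 µg/mL.

The cost of brief loading is known for only one H-2Dd peptide. Titrating one-hour and overnight preparations together establishes it for another epitope.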